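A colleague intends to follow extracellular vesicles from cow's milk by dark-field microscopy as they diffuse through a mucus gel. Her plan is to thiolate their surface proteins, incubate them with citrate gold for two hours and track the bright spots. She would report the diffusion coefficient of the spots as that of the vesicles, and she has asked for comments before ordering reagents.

Dark-field spots arise because gold scatters light strongly, whether or not a vesicle is attached. Her tracks could therefore belong to loose particles.

Thiols do not guarantee labelling. DOPC liposomes with 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid leave 12 nm citrate gold unbound, because both surfaces are negative. Milk vesicles are usually negative too, which is reason to test them.

She should mix a small batch for two hours and compare it with each ingredient by dynamic light scattering. Attachment should raise the Z-average diameter above that of bare vesicles, leave no free-gold peak and red-shift the plasmon band in an absorbance spectrum. Polydispersity should ideally be around 0.2 or less. Growth of the main peak alone can mislead.

Synthetic liposomes bind the gold once made positive with 25% cationic DOTAP by mass or temporary acidification. Either would be an experiment on milk vesicles and could alter their diffusion. Any claim of covalent labelling also needs a thiol-free control.

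I recommend running the small binding test before booking the microscope.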